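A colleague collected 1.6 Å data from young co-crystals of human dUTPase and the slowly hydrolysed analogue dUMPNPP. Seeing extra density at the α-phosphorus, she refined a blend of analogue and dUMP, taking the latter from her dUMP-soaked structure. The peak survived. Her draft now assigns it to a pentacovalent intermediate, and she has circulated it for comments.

Most people would reach for that soak, but added dUMP can relax into a pose that leaves the attacking oxygen's site empty. Product formed in place can keep its oxygen there, even without ordered magnesium or leaving group. She should age identical co-crystals, adding no fresh analogue, until omit maps lose the β- and γ-phosphates. She should then build the remaining dUMP from omit density and repeat the mixture refinement with it. This behaviour is known from only one enzyme, so she should check which reference actually covers her peak.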